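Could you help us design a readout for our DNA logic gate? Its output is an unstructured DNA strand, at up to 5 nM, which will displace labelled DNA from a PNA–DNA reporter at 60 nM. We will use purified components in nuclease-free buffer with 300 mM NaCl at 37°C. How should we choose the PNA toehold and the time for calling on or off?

Degradation would be most people's concern, but your purified, nuclease-free mixture answers that.

The usual design numbers come from a different class of molecule, and transplanted numbers predict the performance of their original setting. A protease site alteration tolerated in a tube, for instance, can nearly stop cleavage in cells, probably because access is already restricted. Here, all-DNA rules would suggest six bases and a one-minute wait, and you would call working gates off.

Displacement from PNA keeps getting faster through ten toehold bases, and still only approaches 10⁵ M⁻¹s⁻¹. Use ten. At 60 nM, allow roughly six to twenty minutes for 90% signal, on top of the gate's own delay. First follow pure output strand for an hour against a fully reacted control, and set your decision time from that trace.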